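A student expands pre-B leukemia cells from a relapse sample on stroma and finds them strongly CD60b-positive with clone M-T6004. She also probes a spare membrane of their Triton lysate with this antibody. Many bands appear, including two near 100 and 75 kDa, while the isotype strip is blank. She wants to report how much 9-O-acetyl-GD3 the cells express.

**1. Should she dismiss the bands because the named antigen is a lipid?**

No. Multiple bands are expected with M-T6004 or D1.1 in such lysates. These antibodies bind sugars, similar sugars may occur on proteins, and enough O-acetylation withstands electrophoresis and transfer to be detected. Sialylated nucleolin is the leading candidate at 100 kDa, although patterns may vary between samples.

**2. How can she test that assignment?**

She should immunoprecipitate nucleolin and blot it with M-T6004. She can also capture proteins on Cancer antennarius lectin in 50 mM calcium chloride, elute with 200 mM citrate and add sialidase. The 100 kDa band should vanish as nucleolin shifts to about 75 kDa. An antibody-reactive doublet remaining there could mean either resistant sialic acids or binding independent of sialic acid.

**3. Does her fluorescence measure the ganglioside?**

It cannot be assigned to the ganglioside alone, since proteins may supply an unknown share. She needs mass spectrometry or thin-layer immuno-overlay of lipids extracted without alkaline treatment.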